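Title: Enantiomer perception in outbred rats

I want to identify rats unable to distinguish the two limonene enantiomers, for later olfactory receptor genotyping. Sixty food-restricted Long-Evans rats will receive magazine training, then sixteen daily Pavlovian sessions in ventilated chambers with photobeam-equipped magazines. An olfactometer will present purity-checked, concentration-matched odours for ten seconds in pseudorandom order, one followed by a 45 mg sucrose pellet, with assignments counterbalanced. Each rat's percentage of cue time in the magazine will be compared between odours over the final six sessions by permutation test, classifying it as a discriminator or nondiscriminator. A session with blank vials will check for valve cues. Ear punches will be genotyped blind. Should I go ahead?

The genotyping will be informative only if a nondiscriminator is a rat that cannot smell the difference. Impurities, unequal concentrations and valve noises could produce false discrimination, but the purity checks, matching and blank session address these. Ventilation limits carryover, counterbalancing covers odour preferences, and sixteen sessions should allow many rats to learn.

The harder question is whether learning must appear as time in the magazine. The pellet arrives whatever the rat does, and outbred rats differ considerably in how they respond to a predictive cue. Some approach the food site, whereas others approach the cue itself, a behaviour called sign-tracking. A diffuse odour would encourage this less than a lever does, but an olfactometer inlet can provide a localised source to sniff. A rat could spend the rewarded ten seconds at that inlet and collect its pellet afterwards, discriminating perfectly while showing little magazine time for either odour.

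Conversely, checking the magazine during the unrewarded odour costs almost nothing, so a hungry rat might respond to both similar smells despite telling them apart. The permutation test cannot separate either pattern from a sensory deficit. Since conditioned response styles are partly heritable, the resulting groups could differ genetically for reasons unrelated to olfactory receptors. True inability may also be uncommon, in which case misclassified animals could dominate the nondiscriminator group. More Pavlovian sessions would not reliably help, because they can strengthen the same habits.

The study should go ahead with one change: treat the Pavlovian result as a screen, and confirm apparent nondiscriminators in a two-choice operant task where reward requires a correct response. Only rats that master an unrelated odour pair but remain near chance on the enantiomers should receive the label. The amount of sign-tracking is uncertain and depends on chamber layout, but magazine time alone is quite likely to misclassify some rats.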